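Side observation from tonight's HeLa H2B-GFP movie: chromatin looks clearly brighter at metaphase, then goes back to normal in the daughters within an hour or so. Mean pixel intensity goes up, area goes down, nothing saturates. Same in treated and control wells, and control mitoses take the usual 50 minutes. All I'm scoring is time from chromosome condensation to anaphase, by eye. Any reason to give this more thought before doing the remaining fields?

No, carry on with the remaining fields. This is how H2B-GFP normally behaves in mitosis. Condensation packs the same amount of labeled histone into a smaller space, so the area falls and the mean pixel intensity rises. Both reverse as the daughters decondense their chromatin, and an hour or so fits that well.

It shouldn't affect your measurement, because you are timing changes in shape and nothing is saturating to hide them. Seeing the same brightening in treated and control wells, with controls dividing in their usual 50 minutes, gives you no reason to change the imaging or add a control.

As you score, keep the display contrast fixed and use the same landmarks throughout, such as the first frame with visible condensation and the first frame with two separating chromosome masses. If a cell dies, leaves the field or is still in mitosis when the movie ends, note that outcome and its last frame, so that long mitoses don't drop out of the comparison.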